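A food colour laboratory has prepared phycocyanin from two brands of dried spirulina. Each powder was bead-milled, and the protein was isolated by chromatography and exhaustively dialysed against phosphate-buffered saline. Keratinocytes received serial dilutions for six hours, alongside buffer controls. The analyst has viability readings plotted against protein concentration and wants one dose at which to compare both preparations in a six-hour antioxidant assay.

A hasty reading of an algal viability curve can blame the alga for damage done by material dried onto it. Whether that is possible follows from what reaches the well.

Harvested algae carry growth medium, and drying leaves its residues on the biomass. Direct homogenisation dissolves them, after which neither spinning nor sterile filtration removes them. For any dilution:

Residue in the well = residue concentration in the stock ÷ dilution factor.

The algal constituents are divided by the same factor, so dilution cannot separate their effects from those of the residue. This is why powder for crude extracts should be washed twice in isotonic medium while the cells are whole. Salts are suspected, although the harmful material is unidentified.

Here, however, the stock is a protein isolated by chromatography and then dialysed. Those steps have replaced the soluble residues with saline, making the numerator effectively zero. The buffer controls account for the saline.

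The analyst can therefore read the curves as usual. She should find each preparation's highest tolerated concentration, take about half of the lower value, and confirm viability in the assay.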